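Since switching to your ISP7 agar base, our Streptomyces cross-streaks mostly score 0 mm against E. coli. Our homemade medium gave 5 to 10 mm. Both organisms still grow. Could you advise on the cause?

The most likely cause is the medium's formulation. ISP7 is tyrosine agar, intended for assessing melanin production, and Streptomyces can grow well on it while making little antibiotic. If your homemade medium was a different recipe, return to it for screening, or try ISP2, Bennett's or starch casein agar.

If your homemade medium was also ISP7, check these in order:

1. Check whether glycerol was added. Dehydrated bases usually require it separately, and the standard formula contains 15 g per litre. Follow the label, as omitting it removes the main carbon source.
2. Compare the ingredients and final pH. Differences in phosphate, iron or trace salts can change production. Measure the pH after autoclaving and match it to your previous medium.
3. Check timing and inoculum. Production may start later on the new base, so compare 5, 7 and 10 days of pregrowth at 28 °C, using E. coli at 0.5 McFarland.

The quickest test is to run one reliable producer on both media together, from the same spore suspension, with plates poured to 4 mm. Inhibition only on the homemade plates confirms a medium effect. Failure on both points to the cultures, so revive both organisms from frozen stocks.

In that test, swab evenly and compare each whole streak with one on a producer-free plate. On ISP7, Klebsiella can grow beside a producer yet be inhibited farther out, which scores 0 mm, though E. coli may not do the same.

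If matching recipes still give different results, please send us the lot number, your recipe and plate photographs so we can investigate.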